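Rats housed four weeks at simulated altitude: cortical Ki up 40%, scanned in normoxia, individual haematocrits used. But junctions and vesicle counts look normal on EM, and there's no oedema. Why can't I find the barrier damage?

There may be no damage to find. My best bet is that your rats have more capillary wall. At low leakage, Ki approximates permeability times surface area per unit of tissue, and several weeks of hypoxia is a well established stimulus for cortical angiogenesis. Increased capillary length and diameter could plausibly supply the whole 40%, with normal junctions, normal vesicles and no oedema. How much surface contributes varies, so check it in your rats.

The quickest test is to measure vascular surface area in the tissue you have. Stain for RECA-1 or collagen IV, or use semithin sections from your EM blocks, and estimate surface density stereologically. Avoid GLUT1 intensity, since hypoxia raises its expression. Then divide each rat's Ki by its surface density. If the group difference disappears, you have no evidence of increased permeability. Fitted plasma volume is a poor substitute, because wider vessels hold more plasma per unit surface, and high haematocrit can leave it flat while blood volume rises.

The next candidate is measurement bias. Individual haematocrits correct the blood to plasma conversion, but polycythaemia also changes blood T1 and T2*, so an assumed blood T1 can distort the input function differently between groups. A model without a vascular term will also count extra intravascular contrast as leakage. Refit using Patlak with a plasma volume term, excluding the first pass and using measured blood T1 if possible. Check blood gases too, since acclimatised rats can have different CO2 levels and vascular tone during scanning.

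If an excess survives both checks, consider a sparse or small-molecule leak, perhaps at newly formed vessels. EM samples very little endothelium, and junctions can pass a gadolinium chelate while looking normal. In a few more rats, use a small fixable tracer such as sulfo-NHS-biotin and survey whole sections by confocal, or measure fluorescein uptake relative to plasma. Match the time since return to normoxia to your scans.

For now, report increased blood to brain transfer, and measure the vessels before doing more EM.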